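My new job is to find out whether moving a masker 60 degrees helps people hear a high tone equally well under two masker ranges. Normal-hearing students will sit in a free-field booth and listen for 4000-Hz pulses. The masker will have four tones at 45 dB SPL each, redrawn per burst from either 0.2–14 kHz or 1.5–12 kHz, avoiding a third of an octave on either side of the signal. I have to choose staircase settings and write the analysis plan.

Each threshold will come from a listener trying to pick out a repeating tone while four others jump around it. Narrowing the range leaves the count, total level and protected band unchanged, but puts tones near the signal more often.

My instinct is to correct for density. Without the protected band, the widths are 5.46 and 2.33 octaves, and 10 log10(5.46/2.33) is about 4 dB. Yet with these stimuli I should expect an average rise of about 20 dB. A 4-dB correction could leave my students guessing from the first trial, so I'll allow 20 dB, with more available for co-located sources.

The cause of the rise is unknown, and listeners, practice and density could contribute. Before comparing ranges, I'll therefore interleave four conditions in a few students, with co-located sources: quiet, broadband, narrow and density-matched broadband. Matching takes about nine tones, adding roughly 3.5 dB of total level that I must account for. I'll drop the allowance only if the gap vanishes without matching. If matching closes it, I'll control the tones near the signal.

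Then I'll work through these steps.

1. I'll get a first estimate of the narrow, co-located threshold by trying a masker with the same count, level and timing, placed within a third of an octave of the signal. The staircases will start above that threshold.
2. I'll interleave both ranges in every student and express thresholds relative to that student's threshold in quiet.
3. I'll subtract the 60-degree threshold from the co-located one separately for each range.
4. I'll check individuals for floor effects before interpreting a small release, since the broadband masker may leave little masking to escape.

At 4000 Hz I expect little average release from the narrow masker despite strong masking, so that alone won't suggest faulty equipment. I'm booking time for two co-located baselines per student.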